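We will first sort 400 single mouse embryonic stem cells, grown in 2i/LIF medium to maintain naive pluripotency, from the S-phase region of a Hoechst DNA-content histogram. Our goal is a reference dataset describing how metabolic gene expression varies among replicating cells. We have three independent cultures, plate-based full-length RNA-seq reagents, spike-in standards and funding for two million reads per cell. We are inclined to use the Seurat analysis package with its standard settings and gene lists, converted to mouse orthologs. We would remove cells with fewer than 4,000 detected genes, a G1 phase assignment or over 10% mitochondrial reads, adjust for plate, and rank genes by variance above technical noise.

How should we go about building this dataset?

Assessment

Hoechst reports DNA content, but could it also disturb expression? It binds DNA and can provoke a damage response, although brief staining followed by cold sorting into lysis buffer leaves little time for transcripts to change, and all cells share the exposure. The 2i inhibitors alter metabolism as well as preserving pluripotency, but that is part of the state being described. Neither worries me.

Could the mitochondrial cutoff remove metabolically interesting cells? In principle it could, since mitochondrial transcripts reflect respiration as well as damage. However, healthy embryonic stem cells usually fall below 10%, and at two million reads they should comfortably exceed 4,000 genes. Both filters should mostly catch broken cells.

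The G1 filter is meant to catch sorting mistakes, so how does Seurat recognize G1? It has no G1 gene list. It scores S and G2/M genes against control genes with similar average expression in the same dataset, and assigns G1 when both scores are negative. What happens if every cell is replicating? There is then no nonreplicating population to stand out from, and a cell can score negative twice while copying its DNA. G1 is simply the fallback label. Can I estimate how often? Controls are only coarsely matched, and the lists come from human tumors, so I cannot assume that the scores balance around zero.

The size of the error is something that had to be measured experimentally. In mouse stem cells grown in 2i/LIF, more than half of true S-phase cells can be called G1. Poor transfer of markers between species or cell types is suspected, though the evidence covers few lines. Since the S list includes nucleotide synthesis genes, those losses could also distort the metabolic ranking.

I would drop the G1 filter and let the Hoechst gate define S phase, keeping the other filters, plate adjustment and variance ranking. Record each cell's intensity by index sorting, which will show whether G1 calls extend across the gate. I am confident in that decision, although the exact mislabeled fraction is uncertain.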